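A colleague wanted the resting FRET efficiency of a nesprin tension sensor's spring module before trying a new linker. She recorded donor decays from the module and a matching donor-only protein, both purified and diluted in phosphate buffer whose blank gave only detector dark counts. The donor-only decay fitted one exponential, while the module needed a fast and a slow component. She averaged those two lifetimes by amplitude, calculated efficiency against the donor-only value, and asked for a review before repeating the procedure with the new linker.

Keep both components in the average and use the same analysis for the new linker.

A fast component needs different handling in living tissue, where it is probably autofluorescence. Averaging it in there shortens the apparent lifetime and exaggerates FRET, so one estimates it from the whole field and reports only the slower signal. These samples are purified proteins in a buffer that contributes no detectable fluorescence. The fast decay belongs to the module, most plausibly to molecules transferring energy efficiently. Discarding it would remove real FRET and understate the efficiency.

The routine procedure is therefore appropriate.

1. Measure each module and the donor-only protein in the same buffer, at the same temperature and with the same optical settings. Keep the solutions dilute and the count rate low enough to avoid photon pile-up.
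2. Record the instrument response. Fit the module to A1·exp(−t/τ1) + A2·exp(−t/τ2), convolved with that response, plus a constant for dark counts. Use Poisson maximum likelihood and inspect the residuals. A solution can supply enough photons to leave both lifetimes free.
3. Calculate the amplitude-weighted lifetime as τmean = (A1·τ1 + A2·τ2)/(A1 + A2). This is the right weighting for efficiency, because intensity weighting favours the long-lived donors.
4. Calculate E = 1 − τmean/τ(donor-only).
5. Repeat with independent protein preparations, and compare linkers using those preparations as replicates. Report the mean difference and its uncertainty.

She should describe the result as the average efficiency of the population, which includes any molecules whose acceptor has not matured. Nothing pulls on a free module in solution, so calling this its resting efficiency in that buffer is justified. Her question needs neither a truncated control nor a relaxing drug, and her calculation can stand.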